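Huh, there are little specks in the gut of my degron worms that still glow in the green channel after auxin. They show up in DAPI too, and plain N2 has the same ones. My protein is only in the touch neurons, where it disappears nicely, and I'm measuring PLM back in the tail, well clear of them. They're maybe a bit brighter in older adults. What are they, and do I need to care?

They're almost certainly gut granules, lysosome-related organelles in the intestine that naturally fluoresce in both the DAPI and green channels and tend to look brighter with age. Seeing them in N2 shows they aren't your tagged protein, so auxin won't clear them.

You don't need to care for this experiment, since your touch neuron signal disappears and PLM is well clear of them. Just take your background reading beside PLM, away from the gut, and carry on.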